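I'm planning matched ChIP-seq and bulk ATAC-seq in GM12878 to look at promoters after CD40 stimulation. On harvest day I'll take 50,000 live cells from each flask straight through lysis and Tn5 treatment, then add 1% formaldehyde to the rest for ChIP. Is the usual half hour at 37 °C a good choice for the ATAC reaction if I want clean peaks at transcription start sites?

Yes, 37 °C is the right temperature for your samples.

The time to depart from it is when cells are fixed before they meet Tn5. Formaldehyde weakens promoter signal in GM12878, and tagmenting those fixed nuclei at 55 °C brings some of it back. Enrichment at transcription start sites ends up about 1.5 times what the cooler reaction gives, with more reads spent on mitochondrial DNA. That makes 55 °C the default for promoter work on lightly fixed nuclei.

In your workflow, the ATAC aliquot leaves the flask alive, before any formaldehyde goes in. Only the ChIP material is crosslinked, and pairing the two datasets later has no bearing on the state of the chromatin during tagmentation. You are working with native B-cell nuclei, and in those, going up to 55 °C reduces the very enrichment you want.

Go ahead with your normal protocol: lyse the live cells, tagment for half an hour at 37 °C, then purify and amplify.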